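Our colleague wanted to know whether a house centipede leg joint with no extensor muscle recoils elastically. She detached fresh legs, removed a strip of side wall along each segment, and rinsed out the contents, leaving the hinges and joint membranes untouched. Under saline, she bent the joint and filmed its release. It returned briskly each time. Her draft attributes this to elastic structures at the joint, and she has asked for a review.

Her interpretation is sound. Recoil in a detached leg can mislead when a narrow basal segment holds hemolymph inside, because bending then builds pressure that reopens the joint. Her preparations have a long window in every segment, so displaced fluid flows straight into the bath. With the contents also gone, the remaining joint structures must supply the restoring force. She should measure return times from the films as planned, state the starting angles, and report elastic recoil in the dissected joint. No further dissection is needed for that claim.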